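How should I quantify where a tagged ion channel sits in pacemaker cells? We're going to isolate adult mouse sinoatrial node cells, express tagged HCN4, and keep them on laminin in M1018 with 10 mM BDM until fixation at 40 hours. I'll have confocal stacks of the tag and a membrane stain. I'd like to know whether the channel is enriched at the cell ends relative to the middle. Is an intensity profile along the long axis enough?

A profile works only if the cells still have their ends, so settle the culture first. In M1018 with 10 mM BDM (butanedione monoxime), these cells shorten and round up by 40 hours. A few still look fresh, but imaging those would map the channel in an unrepresentative minority. With 20 µM (S)-nitro-blebbistatin, the cells keep both their length and their spindle shape.

Some labs report good preservation in BDM, so test your own preparation. Divide three isolations among no drug, BDM and (S)-nitro-blebbistatin, and photograph random, wide fields at 0 and 40 hours. Calculate 100 × elongated cells / all cells, with rounded ones in the total. Also measure midline lengths, and count cells per field to spot detachment.

Take the nitro compound if it does best. Keep BDM if it preserves cells well and is no worse, and confirm their function. Then normalize tag intensity to the membrane stain and compare the ends with the middle. If you can't run the comparison, do your mapping on cells cultured in 20 µM (S)-nitro-blebbistatin.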